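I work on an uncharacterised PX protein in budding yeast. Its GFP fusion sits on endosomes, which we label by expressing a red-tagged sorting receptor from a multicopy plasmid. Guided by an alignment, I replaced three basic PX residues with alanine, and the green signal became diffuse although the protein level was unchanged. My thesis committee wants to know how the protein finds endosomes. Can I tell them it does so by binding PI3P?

So far you can tell them that it needs an intact PX domain. Residues that align with a lipid pocket may instead support protein association. In mammalian TKS5, one arginine of the usual "lipid-binding" pair is chiefly needed for association with MT1-MMP, and that one matters most for endosomal recruitment.

Make your three substitutions individually. Using both the whole protein and the PX domain alone, assay lipid binding and co-immunoprecipitation with candidate endosomal partners, including your red receptor. Look for variants that lose only one activity. Then measure their intensity within segmented endosomes at matched expression. Integrate the receptor construct first, since variable plasmid copy number could alter recruitment.

Check the answer in two independent ways. Image the wild-type protein while acutely depleting PI3P, for example with a temperature-sensitive vps34 allele. Also replace any implicated partner with a tailless version, leaving no intact copy.

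Credit each input only where mutants and perturbations agree. Your domain's functions may prove inseparable, in which case the mutants leave the lipid contribution unresolved.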